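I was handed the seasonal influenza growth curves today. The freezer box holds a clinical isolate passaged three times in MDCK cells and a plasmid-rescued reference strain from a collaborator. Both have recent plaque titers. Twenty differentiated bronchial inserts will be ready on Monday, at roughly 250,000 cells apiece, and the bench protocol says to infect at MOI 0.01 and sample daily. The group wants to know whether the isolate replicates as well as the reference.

Plaque titers leave out defective interfering particles, and my passaged stock may contain more of them. They could suppress it even at 0.01, and I would wrongly blame the strain. A smaller inoculum puts them in fewer infected cells.

I'll therefore run both viruses in triplicate at 0.001, 0.01 and 0.1, committing now to 0.001 as primary. If my cell count holds, that means 250, 2,500 and 25,000 PFU. Should any lowest-dose insert stay uninfected, I'll triple that dose for both.

I'll test log titers for a strain-by-dose interaction, allowing for repeated washes, and overlay the curves. Flattening and a deficit only at higher doses would implicate the stock. A gap at every dose before the plateau would implicate the strain, while one only at 0.001 could reflect real differences in spread.

Support for 0.001 is thin, and stocks vary. If I see signs of interference, I'll compare genomes per PFU and repeat both extreme doses with an independent stock.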